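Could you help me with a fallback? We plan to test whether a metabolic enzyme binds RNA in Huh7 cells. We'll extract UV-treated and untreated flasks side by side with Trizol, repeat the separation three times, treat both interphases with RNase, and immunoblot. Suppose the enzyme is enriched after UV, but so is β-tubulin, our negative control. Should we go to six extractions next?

Your readout assigns all the protein surviving a cleanup to the form you wanted. Anything else that survives inflates the figure, especially when the wanted form is scarce. People who isolate fat cells meet this when albumin from their buffers persists through repeated washes and gets counted as cellular protein.

Your band likewise contains both crosslinked and free enzyme. In these extractions, recovery of free protein itself increases when crosslinked complexes are present, so the untreated flask sets the background too low. Tubulin and your enzyme could both look enriched without binding anything. Even after six extractions, most interphase protein can be uncrosslinked.

I would change the comparison. Label two populations by SILAC, irradiate one, and combine equal amounts before adding Trizol. Free protein from both then travels together, and mass spectrometry can measure the true excess.

Then split irradiated material that has seen no protease, and blot equal aliquots with and without RNase. Include nucleolin as a positive control, and stain for RNA to confirm digestion. Attached RNA slows a protein, so claim binding only if RNase strengthens the normal-sized band. Equal bands leave binding unproven, whatever the UV enrichment.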